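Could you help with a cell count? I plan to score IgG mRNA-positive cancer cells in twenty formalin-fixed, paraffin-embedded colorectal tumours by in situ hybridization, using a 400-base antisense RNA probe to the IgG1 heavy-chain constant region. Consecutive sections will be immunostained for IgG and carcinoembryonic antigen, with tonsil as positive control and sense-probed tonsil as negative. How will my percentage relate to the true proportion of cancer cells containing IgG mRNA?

The first consideration is whether signal means IgG mRNA. A 400-base probe washed stringently needs extensive complementarity, so hybridization to an unrelated transcript is unlikely. It will recognise the other, closely related gamma subclasses, but those are still IgG. Nonspecific sticking is possible, particularly on mucus, necrosis, eosinophils and section edges. To distort the count substantially, however, it would have to resemble cytoplasmic staining in intact cancer cells, and those artefacts are usually distinguishable. Sense-probed tonsil does not test tumour background, so a sense-probed section of each tumour is a worthwhile addition, especially if positives are rare.

The second is cell identity. Plasma cells will stain intensely, but tissue architecture is preserved, and morphology with the adjacent carcinoembryonic antigen section should separate most of them from malignant glands. Isolated bright cells within nests need caution, because consecutive sections do not reliably contain the same cell.

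The third is sensitivity. Fixation damages RNA, and a section samples only part of each cell. Tonsil plasma cells are so rich in the transcript that they cannot demonstrate detection of a few copies. Weakly expressing cells can therefore be missed, and a housekeeping probe would identify poorly preserved blocks.

The percentage should be a reasonable estimate of cancer cells containing detectable gamma heavy-chain mRNA, probably somewhat below the proportion containing any at all. Substantial inflation from probe binding is not the expected outcome. Score only intact, clearly malignant cells, and report the result as IgG heavy-chain positivity without assigning a subclass.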